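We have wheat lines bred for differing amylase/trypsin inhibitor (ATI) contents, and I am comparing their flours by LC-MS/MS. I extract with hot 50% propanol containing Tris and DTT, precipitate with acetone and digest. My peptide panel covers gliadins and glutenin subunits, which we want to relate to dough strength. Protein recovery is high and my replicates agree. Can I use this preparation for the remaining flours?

Yes, you can. The concern arises when ATIs themselves are being quantified, because this workflow can recover less 0.19, 0.53 and WASI than ammonium bicarbonate despite a high protein yield. Laboratories differ on that, so compare both extractions if you ever add ATI peptides.

Your panel measures gluten proteins, which hot aqueous propanol with a reducing agent is well suited to dissolve. The lines' breeding history does not change that. Extract, precipitate and digest every flour identically, and compare them as planned.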